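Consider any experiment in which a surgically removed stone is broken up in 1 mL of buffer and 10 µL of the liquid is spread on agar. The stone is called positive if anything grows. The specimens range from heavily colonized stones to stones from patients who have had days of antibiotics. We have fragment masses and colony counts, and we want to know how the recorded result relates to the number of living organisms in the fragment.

Suppose the fragment holds N viable organisms. Processing releases a fraction r, of which a fraction s survives. The plate receives 1% of the liquid, so the expected colony count is m = 0.01Nrs. Under random sampling, the probability of any growth is 1 − exp(−m).

If m is 1,000, halving the release changes nothing about the verdict. If m is 2, halving it lowers the probability from about 86% to 63%. Processing therefore decides positivity mainly in lightly colonized stones, and we should maximize the product rs.

Brief hand grinding leaves coarse pieces, which probably keeps r low. One short bead-beating cycle appears to raise r by more than it lowers s. Use metal beads in a reinforced tube for 15 seconds at about 8,000 rpm, adjusting to the shortest run that gives slurry, and identify even lone colonies.

The evidence is limited, and thorough grinding might narrow the gap. To check, randomize equal-mass fragments from n stones. With b positive only by beating and c only by grinding, estimate the gain as (b − c)/n and apply the exact McNemar test.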